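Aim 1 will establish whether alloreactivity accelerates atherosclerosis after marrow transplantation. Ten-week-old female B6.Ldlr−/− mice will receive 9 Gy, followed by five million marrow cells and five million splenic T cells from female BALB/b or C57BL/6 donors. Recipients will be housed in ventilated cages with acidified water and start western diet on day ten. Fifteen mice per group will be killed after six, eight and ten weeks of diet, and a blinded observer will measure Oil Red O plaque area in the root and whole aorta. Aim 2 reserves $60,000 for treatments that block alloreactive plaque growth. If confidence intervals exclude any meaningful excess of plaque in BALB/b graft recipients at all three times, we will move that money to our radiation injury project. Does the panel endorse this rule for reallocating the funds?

The rule works if equal plaque means that alloreactivity added nothing, so the question is what else could make the groups equal. Graft rejection seems unlikely after 9 Gy with MHC-matched marrow and this many T cells, and five million T cells should be ample to react against the minor antigen differences. Radiation alters plaque development, but both groups receive it. Three harvests and two sites make a missed window unlikely, and noisy measurements would widen your intervals and keep the money in Aim 2.

The marrow, however, also produces monocytes, which enter the artery wall and become the foam cells you stain. Both donors supply normal LDL receptors, so that difference from the host cancels. Their backgrounds do not. One group will build plaque with macrophages from susceptible C57BL/6 mice, and the other with macrophages from the comparatively resistant BALB background. How much resistance travels with marrow is uncertain, with laboratories reporting conflicting results, but it could lower the baseline while alloreactivity raises plaque back to the control level. That could produce tight intervals around zero at every harvest while concealing exactly the process Aim 2 would treat.

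The lipid in those cells must also get from the food into the blood. Graft-versus-host disease could reduce intake or absorption, or alter hepatic lipid handling, so the same diet does not guarantee the same arterial exposure.

We therefore do not endorse the rule as written. We are confident that this comparison cannot isolate alloreactivity, although masking is a risk and not our forecast. Add recipients of T cell-depleted marrow alone from each donor, and measure plasma cholesterol in all groups. Move the $60,000 if the intervals exclude a meaningfully larger plaque increase from adding BALB/b T cells than from adding C57BL/6 T cells, each against its own marrow baseline, and lower cholesterol does not explain the result.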